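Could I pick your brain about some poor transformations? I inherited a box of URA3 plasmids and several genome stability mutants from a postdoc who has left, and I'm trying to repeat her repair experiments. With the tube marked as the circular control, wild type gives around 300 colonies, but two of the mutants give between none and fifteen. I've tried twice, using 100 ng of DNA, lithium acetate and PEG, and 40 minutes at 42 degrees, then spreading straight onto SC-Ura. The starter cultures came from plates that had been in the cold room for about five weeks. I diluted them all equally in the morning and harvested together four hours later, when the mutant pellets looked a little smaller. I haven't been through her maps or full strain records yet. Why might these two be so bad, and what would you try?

My best bet is that the mutants were in poor condition. Repair mutants often survive cold storage badly and grow slowly, so you probably harvested fewer live, dividing cells. Even wild type is low, since 100 ng of a replicating plasmid should give thousands of colonies if you plate everything.

- Streak fresh from the freezer, dilute overnight cultures to an OD600 of 0.2, and harvest each at 0.6 to 0.8, however long that takes. Use equal cell numbers, fresh PEG and freshly boiled carrier.
- The heat shock may be killing them, particularly if they are temperature sensitive, as Ku mutants are. Compare 15 and 40 minutes, plating dilutions on YPD before and after.
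- The control may not be what you think. A plasmid without a yeast origin must integrate, which recombination mutants do poorly. Read her maps and genotypes first, check a digest, and run a known CEN URA3 plasmid alongside.

One experiment can separate these. If fresh cultures fix it, it was growth; if YPD counts collapse after heating, it was the shock; and if only the known plasmid works, suspect her plasmid. In that case, check whether it carries a telomere seed and either mutant is pif1-m2, since that pairing can give few or no colonies and calls for a seed-free control in all strains. Give the plates five days, as slow mutants come up late.

If both plasmids still fail despite good survival, try electroporation, and hold off on the repair assays until the control gives countable numbers.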